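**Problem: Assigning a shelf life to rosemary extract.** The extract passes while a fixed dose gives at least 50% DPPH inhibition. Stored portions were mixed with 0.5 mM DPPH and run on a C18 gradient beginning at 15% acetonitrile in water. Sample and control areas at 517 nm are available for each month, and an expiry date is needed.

A date taken from these areas could be too late. The watery gradient itself consumes radical, shrinking the control and inflating inhibition. Even 1 mM can disappear entirely.

**Remedy:** Run DPPH alone at several levels from 0.5 to 3 mM under unchanged conditions. Find where the ratio of radical area at 517 nm to reduced DPPH area at 330 nm stops climbing, excluding detector saturation. Reassay above that point, provisionally at 2.5 mM, with the extract dose scaled to match. Thresholds vary, so confirm yours, and convert areas to concentrations before judging expiry.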